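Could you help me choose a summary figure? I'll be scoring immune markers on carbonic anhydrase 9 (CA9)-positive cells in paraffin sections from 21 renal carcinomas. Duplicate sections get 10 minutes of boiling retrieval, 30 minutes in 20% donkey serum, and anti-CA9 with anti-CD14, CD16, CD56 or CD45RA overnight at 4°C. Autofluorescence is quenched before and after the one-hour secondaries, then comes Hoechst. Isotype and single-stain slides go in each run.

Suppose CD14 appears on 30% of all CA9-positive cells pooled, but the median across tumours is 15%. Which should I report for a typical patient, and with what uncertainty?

The gap between your two figures comes from how they weight the tumours. Pooling gives more influence to those with more scored cells, and a few strongly positive tumours can pull it upwards. The median gives each patient one vote. Before settling on it, I would consider whether the staining could distort the underlying percentages.

Kidney tissue is autofluorescent and can bind antibodies nonspecifically. Boiling can also expose endogenous biotin, but that matters only with avidin-based detection. Donkey serum reduces nonspecific binding, and Hoechst is nuclear and spectrally separate. Quenching after the secondaries can dim real signal, and some quenchers add their own red background, but identically treated isotype and single-stain slides would reveal added background or bleed-through. To explain your result, artefacts would have to push about one cell in seven over threshold while sparing those controls, which is unlikely.

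The other consideration is that CD14-positive macrophages lie closely against renal carcinoma cells, so overlapping membranes can occasionally be scored as one double-positive cell. That could raise the absolute percentages, and it is a reason to require both stains around the same nucleus and describe the result as CD14 staining. It affects both summaries, so it does not change which one suits your question.

Report the median of 15% for a typical patient, after combining the duplicate sections into one percentage per tumour. Give the interquartile range to show how patients differ, and a confidence interval to show how well the median is known. With 21 tumours, the 6th and 16th ranked values give a conservative 95% interval, with about 97% actual coverage. Bootstrapping whole tumours is also reasonable. The limits have to come from those 21 values, since an interval based on cell counts would be far too narrow. I would plot all 21 points with the median and its interval, and mention 30% only as the pooled fraction of cells.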